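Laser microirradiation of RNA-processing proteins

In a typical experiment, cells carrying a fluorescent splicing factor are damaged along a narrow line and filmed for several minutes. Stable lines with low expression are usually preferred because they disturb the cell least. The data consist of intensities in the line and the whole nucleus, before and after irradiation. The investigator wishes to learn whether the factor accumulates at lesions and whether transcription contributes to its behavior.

Untreated cells alone may answer neither question. Below saturation, the approximate relationship is:

enrichment ∝ site abundance × affinity × free fraction

A factor largely committed to splicing has little free protein to contribute, even when binding sites are plentiful. Transcription inhibitors, often expected to weaken a stripe by removing nascent RNA, can therefore reveal one by releasing the factor. The design must vary availability deliberately.

1. Compare the stable line with cells expressing roughly two to four times as much, recording brightness before damage. Establish the expression level behind any published result used for comparison.

2. Pretreat the stable line for about one hour with vehicle, 50 μM DRB (transcription) or 100 nM spliceostatin A (splicing). Include the drugs even when the baseline is flat. Avoid day-long exposure, which can deplete repair proteins.

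3. Irradiate at a fixed dose and image without delay. Verify that the tag alone is not recruited.

4. Correct for background and calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Outside the noise range of undamaged regions, values above one indicate recruitment and values below one indicate exclusion.

5. Suspect a limiting free pool when higher expression and both drugs reveal recruitment. Test this by photobleaching undamaged nuclei, in which release should accelerate recovery. When mobility increases but recruitment declines at comparable damage, transcription-dependent sites are more likely.

6. Repeat for each subunit of interest. Within U2, inhibition reveals recruitment of SNRPA1 but intensifies exclusion of SF3A3.

Support for this interpretation is narrow, coming from SNRPA1 in U2OS cells, and the steps above serve to test it elsewhere. It should matter less for proteins that are already mostly free or that need ongoing transcription to bind lesions. A stripe obtained with drugs or overexpression shows that the fusion can be recruited, while normal accumulation of the endogenous protein requires separate evidence.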